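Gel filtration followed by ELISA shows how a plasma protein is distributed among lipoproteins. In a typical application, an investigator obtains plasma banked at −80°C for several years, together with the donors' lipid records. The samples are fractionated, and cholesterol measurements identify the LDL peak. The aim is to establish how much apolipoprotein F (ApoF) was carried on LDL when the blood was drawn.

The years in the freezer determine how these samples must be analyzed. Fresh plasma has ApoF on LDL and in a 470 kDa HDL-associated complex. That pattern lasts at least two months at −80°C, but roughly a fifth of LDL's ApoF detaches by six months, and eventually nearly all of it does. The released protein forms a third peak near 96 kDa, while the 470 kDa pool appears unchanged. An assay confined to LDL therefore measures only a remnant.

Calibrate the column with size standards, and run the ELISA on all fractions, starting before LDL and finishing after albumin. Separate the three peaks at their valleys and obtain each amount by summing concentration times fraction volume. **Add the 96 kDa amount to the LDL amount**, omit the 470 kDa amount, and divide by the plasma volume applied.

This estimate suits comparisons between groups stored equally long, although exact recovery in individuals is unproven. The time course is too poorly defined for a fixed correction factor. A fresh control, which should show only two peaks, helps check the interpretation.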